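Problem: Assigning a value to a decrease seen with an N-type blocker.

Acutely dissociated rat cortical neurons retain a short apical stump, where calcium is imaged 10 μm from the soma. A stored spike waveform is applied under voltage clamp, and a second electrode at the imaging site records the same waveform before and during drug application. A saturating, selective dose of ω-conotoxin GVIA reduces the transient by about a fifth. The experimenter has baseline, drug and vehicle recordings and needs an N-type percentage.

Start by asking whether the drug could have altered the voltage that opens the channels. That matters when a dendrite generates its own waveform. In the proximal apical dendrite of mouse layer-5 cells, for instance, N-type channels activate BK potassium channels, so blocking them prolongs the spike and can raise total calcium. The T-type pair ML218 and NNC 55-0396 instead makes the spike smaller, which probably inflates the apparent T-type share. Such effects are not found consistently across laboratories, and the way to check a preparation is to measure voltage where the calcium is imaged.

In this experiment, the clamp sets the waveform, and the second electrode shows that it is unchanged at that very spot. Altered spike shape therefore cannot explain the decrease. Proceed with normal subtraction, with no need for a voltage dye or BK blocker.

1. Use the same region of the stump for all sweeps, and remove the background measured beside the cell.

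2. Divide the evoked fluorescence change by resting fluorescence to obtain ΔF/F. As usual, the indicator must be working well below saturation for this to track calcium proportionally.

3. Average several baseline responses and several responses at steady block, and measure their amplitudes in the same way.

4. Inspect the vehicle recordings over a matching interval. If they run down, multiply the baseline amplitude by the fraction remaining in vehicle to obtain the expected control.

5. Compute 100 × (1 − drug/control) for every neuron, and summarize the values with a confidence interval.

If the vehicle responses are stable, the answer is that N-type channels account for approximately 20% of the evoked calcium at this site. Give the waveform and holding potential alongside that value, since the share depends on the stimulus, and make clear that it describes the proximal stump of dissociated cells.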